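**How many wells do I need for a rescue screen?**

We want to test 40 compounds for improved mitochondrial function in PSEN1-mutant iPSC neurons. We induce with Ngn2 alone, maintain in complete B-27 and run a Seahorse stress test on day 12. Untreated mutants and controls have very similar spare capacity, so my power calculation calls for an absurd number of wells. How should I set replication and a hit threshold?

**Best answer:** Rerun your pilot with B-27 minus antioxidants as the primary condition before sizing the screen. Complete B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably buffer the stress that separates the genotypes. Extra wells won't help if your medium has already suppressed the defect you want to rescue.

Switch mutants and controls when doxycycline ends on day 5, feed every three days, and retain some wells in complete B-27. Measure on days 12 and 20. With Ngn2 alone, the gap may not open until day 20. For a day 12 screen, co-induce miR-9/9* and miR-124 from a construct lacking Bcl-xL, which could also protect the cells.

Calculate spare capacity as (FCCP rate − residual rate)/(last baseline rate − residual rate), where the residual is what remains after rotenone and antimycin A. Check nuclear counts and maturation markers, then base replication and your threshold on the new gap and its variability across differentiations.

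Results differ between labs, and antioxidants aren't the proven explanation, so confirm the gap in your lines before ordering compounds.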